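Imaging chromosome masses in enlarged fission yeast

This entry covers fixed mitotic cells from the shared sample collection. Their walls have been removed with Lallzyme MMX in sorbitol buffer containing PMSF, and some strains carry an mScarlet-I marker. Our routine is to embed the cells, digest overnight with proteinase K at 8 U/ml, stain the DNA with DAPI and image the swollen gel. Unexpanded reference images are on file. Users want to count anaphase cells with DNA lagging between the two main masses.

Use these samples as supplied. PMSF during wall removal is a concern when proteinase K is held to about 3 U/ml for 30 minutes to preserve a fluorescent protein. Lallzyme's weak protease then seems to provide some necessary homogenization, although the evidence is limited. Here, proteinase K works overnight at a higher dose and the signal comes from a dye added afterward. Digestion can be thorough, so follow the standard routine.

1. Inspect an aliquot for complete wall removal. Proteinase K cannot clear wall polysaccharides, however long it acts.
2. Wash twice in PBS with 1.2 M sorbitol. This removes the old digestion mixture while supporting the fragile cells.
3. Incubate overnight in that buffer with 0.1 mg/ml Acryloyl-X, then wash. The reagent lets proteins attach to the polymer.
4. Soak the cells in monomer solution and cast the usual gel. Soaking allows the network to form throughout each cell.
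5. Digest overnight with 8 U/ml proteinase K in enough buffer to cover the gel generously. This breaks up the fixed protein network. Loss of mScarlet-I is acceptable because it is not being measured.
6. Wash, stain with DAPI and change the water until swelling stops. Residual salt keeps the gel small. Restain if the washes leave the DNA faint.
7. Compare cell widths in a counterstained gel piece, and interphase nuclear diameters, with the reference images. Both should scale with the gel, whose size alone does not prove that the cells expanded.
8. Collect stacks through entire anaphase cells, since a lagging chromosome may lie outside the central plane.
9. Score coded images and report the fraction of anaphases with lagging DNA for each culture. Coding keeps knowledge of the strain from influencing borderline calls.

Revisit the wall digestion buffer if a future project shortens the proteinase K step to image the marker itself.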